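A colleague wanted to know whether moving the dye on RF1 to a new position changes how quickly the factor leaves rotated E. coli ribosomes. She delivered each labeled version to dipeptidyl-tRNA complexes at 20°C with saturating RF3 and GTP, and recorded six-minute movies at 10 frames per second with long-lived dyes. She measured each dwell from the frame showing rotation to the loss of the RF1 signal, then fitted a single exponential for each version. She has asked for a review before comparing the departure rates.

The analysis suits the question, and she can proceed with the comparison.

The concern with room-temperature termination is a slow activation step between the first RF1 binding and rotation. It lasts about 30 s with very short peptides, persists at saturating RF3, and is absent when RF1 rebinds. It matters whenever someone estimates the wait for rotation, or the full recycling time, from rebinding dwells plus peptide release.

Her clock starts at rotation. Activation is over by then and contributes nothing to the interval she fits. First and later bindings should both give departure rates around 0.8 to 1 per second for normally behaving RF1 at this temperature, so she needs no extra kinetic term. Her frame interval is about a tenth of the expected dwell, and her movies are long enough to reach the events.

She should finish in the usual way, by inspecting the fit residuals, resampling ribosomes for confidence intervals, and reporting the ratio of the two rates. The figure legend should identify the quantity as RF1 departure after rotation.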